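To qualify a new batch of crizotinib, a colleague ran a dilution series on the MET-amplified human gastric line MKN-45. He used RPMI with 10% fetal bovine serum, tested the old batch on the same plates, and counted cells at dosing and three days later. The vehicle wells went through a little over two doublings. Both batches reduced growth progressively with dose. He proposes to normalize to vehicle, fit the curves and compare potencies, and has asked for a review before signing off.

His plan is sound. Some Met-amplified cultures need the ligand HGF to proliferate, a concern especially when cells have just been separated from tumor stroma. In ordinary medium, their controls can stall and conceal an inhibitor's effect. Here the vehicle wells more than quadrupled without added HGF, so there was ample growth to inhibit. He has no reason to supplement this line, and doing so could reduce its drug sensitivity.

He can finish in the usual way.

1. Confirm that all wells received the same DMSO concentration and that the controls were still below confluence at the final count.
2. Calculate doublings for each well as log2(final count/count at dosing). Keep these values with the record, since differences in growth rate between runs can shift apparent potency.
3. Divide each treated count by the mean vehicle count from the same plate, and multiply by 100.
4. Fit a four-parameter logistic curve against log concentration for each batch. Check that the doses cover both plateaus, and report the midpoint as the relative IC50 together with the maximum effect.
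5. Repeat with fresh dilutions on separate days to obtain at least three independent runs, always placing the batches side by side.
6. Calculate the new-to-old IC50 ratio for each run. Report the geometric mean and its confidence interval, and accept the batch if it meets the laboratory's preset limits.
7. If the qualification requires evidence of target inhibition, blot for phospho-MET and total MET after a short exposure to each batch.

How often amplified cells need ligand is unsettled, with little direct evidence and mixed results among laboratories. Anyone moving this assay to another line should therefore check vehicle growth against a starting count. He has already done that for these cells and can proceed with his existing medium.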